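A spectroscopist would naturally assume that when the infrared band of free amide groups weakens, those groups have formed hydrogen bonds. I've been reading that this fails for triarylamine amides partly oxidised by light. A few radicals also drain the band, probably by each involving many neutral neighbours, so bonding looks greater than it is.

My other reading concerns rehydration, scored as intake minus urine. Concentrated milk drinks can leave unabsorbed carbohydrate holding water in the gut, and the formula counts the resulting stool water as retained. Both calculations give a whole difference to one process when another owns part of it.

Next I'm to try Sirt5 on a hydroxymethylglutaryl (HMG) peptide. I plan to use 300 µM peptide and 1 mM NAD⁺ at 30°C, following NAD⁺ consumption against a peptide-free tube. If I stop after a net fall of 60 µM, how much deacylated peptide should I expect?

My vanished NAD⁺ resembles the lost absorbance, or the water that never reached the urine bottle. Deacylation is the explanation I want, and hydrolysis is the possible counterpart of radicals and stool. So 60 µM is an upper limit, and quoting it could exaggerate my yield.

There is a specific reason for suspicion. With the related Sirt4, HMG peptide is a good substrate yet stimulates NAD⁺ hydrolysis, invisible in a peptide-free blank. Product accounts for only about 40% of turnover, although acetyl peptide gives about 1:1. I can't transfer that number to Sirt5, which might be tightly coupled.

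To find out, I'll stop initial and final samples with equal volumes of 0.5% trifluoroacetic acid and quantify both peptide forms by LC-MS with standards, running acetyl peptide alongside. Product formed divided by net NAD⁺ consumed will give me Sirt5's own conversion factor for each peptide.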